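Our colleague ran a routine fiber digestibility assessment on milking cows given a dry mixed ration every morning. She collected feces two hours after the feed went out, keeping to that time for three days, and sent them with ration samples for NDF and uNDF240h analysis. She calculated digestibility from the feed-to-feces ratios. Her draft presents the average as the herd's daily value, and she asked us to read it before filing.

Her figure is probably low. Under this feeding routine, fecal uNDF240h and the resulting fiber digestibility tend to bottom out within four hours of delivery and approach their maximum around hour 12. Three identical mornings preserve that bias. She should label the value a likely underestimate, without applying a numerical correction, and resample for three days at hour 8, or average samples from hours 12 and 24. Because support for these times is slim, she should check them in several cows against composites covering the whole day at 2–3 hour intervals.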